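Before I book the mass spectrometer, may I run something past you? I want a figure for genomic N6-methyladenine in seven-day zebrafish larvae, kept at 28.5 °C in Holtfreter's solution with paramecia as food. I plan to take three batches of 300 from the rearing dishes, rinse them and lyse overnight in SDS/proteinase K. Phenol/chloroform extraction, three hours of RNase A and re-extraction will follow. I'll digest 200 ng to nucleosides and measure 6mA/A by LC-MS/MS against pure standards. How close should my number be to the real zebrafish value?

It may not be close at all. I'd expect an overestimate, quite possibly by tenfold or more, so hold off on the booking.

The instrument will measure your digest accurately, but whose DNA is in it? At seven days the larvae are feeding, and their guts hold bacteria and paramecia that rinsing won't remove. Your extraction will recover that DNA too, and once everything is reduced to nucleosides, its origin is lost.

Could so little material matter? Paramecium and many bacteria methylate roughly 1–2% of their adenines, whereas vertebrate DNA is likely to carry a few per million, or fewer. If just 0.1% of your DNA were foreign, it would add roughly 10–20 per million, enough to swamp the fish signal. RNase won't help, and all three batches could agree nicely because they share the same food and microbes.

I'd surface-disinfect embryos and raise them germ-free and unfed, which their yolk allows to about this age. Failing that, use trunks with the gut removed. Check each DNA preparation by qPCR for bacterial 16S and Paramecium sequences, or by sequencing, to estimate the foreign share. Also run an enzyme-only digest and unmethylated, amplified DNA, since digestion enzymes can bring in their own 6mA.

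A signal that clearly exceeds those blanks and anything the remaining microbes could supply can be credited to the fish. The present design gives you only an upper limit.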